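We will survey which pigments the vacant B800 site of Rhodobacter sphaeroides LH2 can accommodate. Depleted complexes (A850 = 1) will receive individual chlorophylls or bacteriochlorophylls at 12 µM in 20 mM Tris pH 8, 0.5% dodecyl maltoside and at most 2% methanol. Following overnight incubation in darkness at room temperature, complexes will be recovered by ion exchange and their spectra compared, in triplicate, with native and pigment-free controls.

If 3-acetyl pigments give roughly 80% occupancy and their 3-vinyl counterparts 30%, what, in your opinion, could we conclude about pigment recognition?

You could conclude that the B800 site favours a 3-acetyl group over a 3-vinyl group, but does not require it. This fits the native structure, in which the acetyl carbonyl accepts a hydrogen bond from a β-subunit arginine, an interaction that vinyl cannot make.

Could 30% merely reflect unfinished delivery from micelles? Delivery would have to take many hours and be several times slower for the vinyl pigments. Detergent micelles exchange material and reorganise far faster than that, and 0.5% dodecyl maltoside provides roughly 70 µM micelles for 12 µM pigment, keeping it well dispersed. Each matched pair also shares the macrocycle and tail that largely govern partitioning. Overnight incubation at room temperature should therefore be ample. Supply is not limiting either, since A850 = 1 corresponds to roughly 3 µM sites.

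For simple independent binding, 80% versus 30% occupancy implies roughly a tenfold difference in apparent affinity in this detergent, or about 6 kJ/mol. That is a reasonable contribution from one hydrogen bond, and identifies the C3 substituent as an important recognition feature.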